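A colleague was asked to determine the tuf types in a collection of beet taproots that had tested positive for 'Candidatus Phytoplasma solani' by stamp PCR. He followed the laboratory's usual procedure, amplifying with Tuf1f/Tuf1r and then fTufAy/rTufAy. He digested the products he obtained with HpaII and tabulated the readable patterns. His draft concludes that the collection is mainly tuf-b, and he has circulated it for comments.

The first thing to check is how many stamp-positive roots never reached the table. This PCR can fail in close to half of infected beet taproots, and a second primer system can retrieve most of those. The tuf-b conclusion is also premature, since HpaII does not pick out tuf-d, which can be the majority type in beet. I recommend the following revision.

1. Obtain both primer systems, both enzymes named below, and references for tuf-a, tuf-b and tuf-d.
2. Score every standard reaction for a band near 940 bp on 1% agarose. For samples not yet run, start with 20 ng DNA and 0.4 µM of each primer in 25 µL, carrying 1 µL of a 1:30 dilution into round two.
3. Switch primers for all absent or very weak bands before repeating or re-extracting anything. Amplify the original DNA with fusAF1/tufBR1, then perform a semi-nested round with fusAF2/tufBR1. This step brings the main gain in coverage. If annealing temperatures are unavailable, establish them by gradient on a known positive.
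4. Set up separate digests of each product, using HpaII at 37°C and TaiI at 65°C. Include the samples already called tuf-b.
5. Resolve the fragments on 8% polyacrylamide. References must share the sample's primers because the two amplicons differ in length.
6. Use sequencing to distinguish tuf-b1 from tuf-b2, beginning with tuf-b samples whose stamp sequences group with the nettle-associated tuf-a cluster.
7. Sequence each multilocus genotype and random samples from every locality, trimming longer sequences to the fTufAy/rTufAy region for alignment. Recheck tuf-d whenever its stamp partner is anything but STOL.
8. Give the number typed by each system. Retain roots that fail both as partial genotypes, since they may hold unusual stamp variants.

The cause of failure is unknown, recovery may vary by host and region, and dilution or cleanup remains an untested alternative. Before adopting the rescue primers as the sole assay, he should try them on a subset that includes roots the standard primers amplified.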